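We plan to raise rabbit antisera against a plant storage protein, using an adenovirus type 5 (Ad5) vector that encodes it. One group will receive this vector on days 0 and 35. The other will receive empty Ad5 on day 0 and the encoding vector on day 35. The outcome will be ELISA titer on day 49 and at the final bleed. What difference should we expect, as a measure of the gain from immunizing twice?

Before allocating rabbits, we will add a group given buffer on day 0 and the encoding vector on day 35, and designate it the primary comparator. A group given buffer twice will establish background.

**Expected result.** In mice, earlier Ad5 usually weakens or eliminates antibody and CD8 responses to an antigen that Ad5 later delivers. If rabbits behave similarly, the original comparison will exaggerate the gain, because its control animals will respond less well than animals immunized just once. Findings differ between labs, and antibodies occasionally rise instead, so we will treat this as a risk to measure in rabbits.

**Primary analysis.** At each bleed, we will subtract the buffer-first group's mean log titer from that of the twice-immunized group.

**Vector analysis.** We will estimate empty-vector-first minus buffer-first, with a confidence interval and a two-sided test. A negative value means that the original comparison overstates the gain, and a positive value means that it understates it.

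**Decision.** We will choose the immunization schedule from the gain over the buffer-first group.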